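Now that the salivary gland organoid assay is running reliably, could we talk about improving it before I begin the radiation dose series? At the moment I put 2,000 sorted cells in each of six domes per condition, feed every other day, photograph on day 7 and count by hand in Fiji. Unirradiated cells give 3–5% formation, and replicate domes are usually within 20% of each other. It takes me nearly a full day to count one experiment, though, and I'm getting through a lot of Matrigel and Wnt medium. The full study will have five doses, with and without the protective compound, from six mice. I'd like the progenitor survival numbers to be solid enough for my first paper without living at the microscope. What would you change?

I'd halve the domes, seed more cells at higher doses and automate the counting. Your baseline is sound, so keep the medium and feeding schedule.

1. Use three domes per condition, cutting 360 to 180. Mice are your replicates, so extra domes add little. Run all ten conditions from each mouse together.

2. Scale seeding with dose. Your 2,000 cells give 60–100 organoids, but only three to five at 5% survival. Pilot 2,000, 6,000 and 20,000 cells at your top dose, aiming for at least 30 organoids per dome. Also check that unirradiated efficiency holds across densities.

3. Take whole-dome z-stacks and batch count projections with a Fiji macro, adding ilastik if debris confuses it. Validate against about 20 hand-counted domes, including irradiated ones.

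4. Fix a size cutoff beforehand, such as 50 µm. Reimage the pilot on day 10, since delayed growth can masquerade as killing.

5. Try 10–20 µL domes in 48-well plates with 250 µL medium, if yours are larger, and reserve one Matrigel lot and one Wnt batch.

Calculate surviving fraction as formation efficiency divided by that of the same mouse's matching 0 Gy control, with or without compound, so growth stimulation isn't mistaken for protection. Fit linear-quadratic curves and compare treatments paired by mouse. Passaging one informative dose would show whether survivors still self-renew.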